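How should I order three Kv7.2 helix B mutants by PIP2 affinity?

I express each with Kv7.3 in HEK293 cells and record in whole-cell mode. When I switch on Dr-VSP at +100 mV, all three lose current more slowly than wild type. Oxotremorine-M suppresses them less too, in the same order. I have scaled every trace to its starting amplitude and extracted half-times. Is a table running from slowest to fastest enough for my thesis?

That table could put your most PIP2-hungry mutant at the top as the tightest binder. Sluggish lipid exchange could protect current against both VSP and receptor activation, so the matching order is no independent check. Scaling also erases the best clue, which is a small starting current.

Transfect each combination with and without the lipid kinase PIP5K, holding channel DNA and subunit ratio steady. Measure pA/pF at a saturating voltage and divide the mean with kinase by the mean without. Bigger gains suggest lower apparent affinity. Use wild-type Kv7.2/7.3 as the reference, bootstrap the differences, and tie pairs you cannot resolve.

A mutant that reaches the surface normally, starts small and catches up with wild type under PIP5K probably needs more PIP2, however slowly it decays. List incomplete rescues separately, since they may have other defects. Give decay and recovery half-times their own columns.

This behavior is documented for very few substitutions, and its mechanism is unproven, so verify key rankings by applying diC8-PIP2 to excised patches. For now, label your result "reduced sensitivity to depletion."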